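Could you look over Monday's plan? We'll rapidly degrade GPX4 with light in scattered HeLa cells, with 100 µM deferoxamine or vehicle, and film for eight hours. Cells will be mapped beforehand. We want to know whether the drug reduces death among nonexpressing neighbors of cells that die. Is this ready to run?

You're using a poorly penetrating drug against an event that starts inside cells, and a target out of reach can look irrelevant. Deferoxamine can indeed leave triggered cells dying, probably because their iron is sheltered. Labs disagree about this, so a claim about those cells' iron dependence would need checking with permeable 2,2′-bipyridyl.

Your question, however, begins after a triggered cell has died. If the drug fails to save it, you simply have another starting point from which to measure spread. That failure can't distort a count restricted to the neighbors of dead cells.

Go ahead with deferoxamine as planned. Plot percent neighbor death over time, and compare the area under that curve with vehicle.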